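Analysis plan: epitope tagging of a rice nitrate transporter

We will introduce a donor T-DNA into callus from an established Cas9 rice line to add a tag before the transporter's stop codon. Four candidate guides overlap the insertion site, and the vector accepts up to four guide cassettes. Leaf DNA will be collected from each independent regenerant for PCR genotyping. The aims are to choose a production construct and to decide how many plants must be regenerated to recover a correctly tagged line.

The primary outcome will be the fraction of independent transformants with a precise allele, defined as a correct full-length product from primers outside both homology arms, confirmed by sequencing. Junction-positive plants will be tallied separately, because one correct junction does not establish that the other end was repaired properly.

We will not fill the vector by default. Where one guide is already efficient, further cassettes may add no cutting and can reduce precise yield severalfold while junction positives remain common.

1. Each guide will be tested alone in our Cas9 line, with indels measured in about twenty transformants. Rankings from all-in-one vectors may not carry over.

2. The donor will be built with one cassette of the best guide, and a pilot will estimate its precise rate.

3. If that rate reaches a few percent, this construct will go into production without a backup guide.

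4. If targeting is poor, for example well under one percent, we will try the runner-up alone and a construct with three identical cassettes or four different guides. Reusing the same U6 promoter appears acceptable. These rates are reference points rather than fixed cutoffs.

5. Every alternative will be transformed alongside the original. We will check whether it raises both indel frequency and precise yield, comparing precise counts by Fisher's exact test or by a trend test across cassette numbers. Rankings based on few events will be reported as uncertain.

6. Production will include at least 3/p transformants, where p is the precise rate, for about a 95% chance of one or more events. A rate of 2% therefore requires 150 plants.

Support for this rule comes from very few Arabidopsis loci, and findings elsewhere are mixed. Rice, or stronger Cas9 expression, may behave differently, so the comparison in step 5 must be run before the rule becomes our standard practice.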